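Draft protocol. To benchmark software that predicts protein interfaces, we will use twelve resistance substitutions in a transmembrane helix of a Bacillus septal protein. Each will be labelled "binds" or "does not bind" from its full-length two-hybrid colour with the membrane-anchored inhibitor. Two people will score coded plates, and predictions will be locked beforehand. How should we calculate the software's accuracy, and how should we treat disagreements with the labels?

Comments. Any accuracy figure assumes that the reference is right, and this reference is an indirect signal from proteins expressed outside their own organism. A signal like that can survive a mutation that destroys the native association. What sustains it is unknown, and blind scoring cannot recover a difference that the plates don't show.

Here the errors would put disruptive substitutions in the "binds" class. The software would be penalised for correctly predicting a broken interface, and the variants would be misfiled as tolerating bound inhibitor. No error rate is available to correct for this.

Helix substitutions can eliminate septal recruitment while full-length colour remains unchanged, so establish the labels before doing any statistics.

1. Install each substitution at the native locus, and score the fraction of independently marked rings containing fluorescent inhibitor. Verify that the fusion is intact and similarly abundant throughout.
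2. Identify a stable inhibitor segment sufficient for localization. If one exists, repeat the two-hybrid with it alongside the full-length protein.
3. Label a variant as impaired when recruitment is lost and segment binding falls, whatever its full-length colour.
4. Calculate accuracy against these labels, listing variants whose imaging and segment results conflict as unresolved.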